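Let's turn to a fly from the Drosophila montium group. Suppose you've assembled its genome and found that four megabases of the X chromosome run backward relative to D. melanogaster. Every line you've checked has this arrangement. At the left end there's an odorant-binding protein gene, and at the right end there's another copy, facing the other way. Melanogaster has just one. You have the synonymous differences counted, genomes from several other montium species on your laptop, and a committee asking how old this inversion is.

You'll want to turn those differences straight into years. And if repair of staggered breaks made the copy during the inversion, that works. But imagine that the gene duplicated in tandem, the pair diverged for ages, and only then did an inversion break between them. What would you see? One copy at each end, facing opposite ways. Your answer could be twice the real age.

Doesn't melanogaster settle it? No, because it may have branched off before the duplication. Isn't one event simpler than two? Yes, but chromosomes break between duplicates too often for you to rely on that. We have too few cases to give a dependable frequency, so you must check your own.

First, and above all, open those other genomes. Mark who has the inversion on a dated tree. It's older than the carriers' common ancestor and younger than their split from the nearest species without it. That's your bracket.

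Second, line up both ends against each other and the uninverted chromosome, keeping the noncoding DNA. Staggered breaks ignore gene boundaries, so look for shared spacer and gene fragments. Two whole genes from a tandem family should worry you.

Third, make a gene tree with the neighboring family members and the outgroup genes to see where the duplication falls. If a closer, uninverted fly has both copies next to each other, you have strong evidence that they came first.

Fourth, calculate T = K/(2r). K is corrected divergence per site, synonymous for intact genes and noncoding for copied segments. The neutral rate r is about 0.011 per site per million years along each lineage. Leave flanking transposons out.

Finally, hold T and its error bars against the bracket. If it fits and the ends look like staggered breaks, use it. If it's clearly older, show your committee the bracket and draw the duplication separately. With no bracket or structural clues, say “no older than approximately T.”

Remember two cautions. Gene conversion after the inversion can erase differences and break that ceiling, and an inversion that stayed polymorphic through speciation can predate its bracket.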